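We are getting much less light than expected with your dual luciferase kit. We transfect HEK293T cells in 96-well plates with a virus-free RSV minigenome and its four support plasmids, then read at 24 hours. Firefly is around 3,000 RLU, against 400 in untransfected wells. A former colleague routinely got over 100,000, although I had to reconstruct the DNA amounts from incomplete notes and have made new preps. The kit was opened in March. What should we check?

The transfection is a likelier cause than the kit. First, if your constructs use T7 promoters, they need a T7 polymerase plasmid or BSR-T7/5 cells, as HEK293T supplies none.

Next, suspect the reconstructed amounts. Try roughly 100 ng per well at 4:4:2:2:1 for minigenome, N, P, M2-1 and L, include a no-L control, and read at 24 and 48 hours. Verify the new preps by sequencing, especially L, which can rearrange, and substitute your colleague's originals if any remain.

On the same plate, transfect a constitutive firefly plasmid with your Renilla control. If both are bright, the problem is the minigenome system. If both are dim, check cells, DNA quality and transfection reagent. If only firefly is dim, use fresh substrate, since it deteriorates once reconstituted, particularly with repeated thawing.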